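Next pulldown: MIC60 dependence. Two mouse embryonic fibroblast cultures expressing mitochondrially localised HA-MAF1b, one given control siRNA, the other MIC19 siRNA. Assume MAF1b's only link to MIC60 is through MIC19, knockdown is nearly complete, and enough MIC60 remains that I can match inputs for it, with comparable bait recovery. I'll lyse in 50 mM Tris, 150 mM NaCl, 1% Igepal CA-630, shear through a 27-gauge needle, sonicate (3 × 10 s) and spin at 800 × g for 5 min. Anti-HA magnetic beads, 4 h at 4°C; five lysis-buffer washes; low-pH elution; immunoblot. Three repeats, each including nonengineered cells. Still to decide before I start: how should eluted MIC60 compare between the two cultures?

Eluted MIC60 should be much lower after MIC19 knockdown. With the only bridge removed, HA-MAF1b should still bind the beads but bring little MIC60 with it. Matched MIC60 inputs and comparable bait recovery mean that a drop cannot simply reflect having less of either protein.

The step that could undo this is the gentle spin. At 800 × g, nuclei and large debris pellet, while small membrane fragments stay in the supernatant. If fragments carrying both proteins survived, the beads could recover MIC60 without any protein bridge, hiding the dependence on MIC19.

That would require substantial membrane to survive the whole procedure. At an ordinary ratio of buffer to cells, 1% Igepal is well in excess of what is needed to dissolve mitochondrial membranes. Shearing and sonication help it along, and the material then spends four hours in detergent before five more detergent washes. Enough intact membrane to sustain MIC60 recovery is unlikely, so the spin can stay as planned.

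I expect a clear MIC60 band from the control siRNA culture and a faint or undetectable one from the knockdown, approaching the background in nonengineered cells. Any small excess could reflect residual MIC19. I will quantify MIC60 relative to eluted HA-MAF1b in each of the three repeats, expecting a large, consistent reduction with MIC19 siRNA.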